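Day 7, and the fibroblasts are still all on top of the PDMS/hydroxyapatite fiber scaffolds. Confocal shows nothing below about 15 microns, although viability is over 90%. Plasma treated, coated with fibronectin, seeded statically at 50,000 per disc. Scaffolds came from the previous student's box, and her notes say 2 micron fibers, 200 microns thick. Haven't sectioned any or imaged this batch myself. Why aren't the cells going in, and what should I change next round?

The pores are most likely too small. Mats of 2 micron fibers often have gaps of only a few microns, while fibroblasts enter readily at around 10 to 20. Before reseeding, examine a spare disc's surface and freeze-fractured edge by SEM, and cryosection a seeded one for DAPI staining. That separates three possibilities:

1. If the fibers are distinct but tightly packed, make a more open mat. Co-spin 40 to 60% sacrificial PEO fibers and leach them out, or increase the fiber diameter to 5 to 10 microns.
2. If the fibers have fused, the PDMS probably flowed before curing. Make a fresh batch and cure it fully before removing any carrier polymer. If the hydroxyapatite was in a sacrificial shell, it may have hindered the core's cure, though that's uncertain. Spin a batch without it, and if only that one stays open, add the mineral after curing and washing.
3. If the pores are open but empty, suspect poor wetting, since PDMS regains hydrophobicity within hours to days. Plasma treat both faces, immediately wet with 70% ethanol, rinse into PBS, and coat with fibronectin without drying.

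The sections will also reveal any deeper cells, since these mats scatter light enough that 15 microns could be your imaging limit.

Next round, compare old and more open discs, both freshly wetted. Seed the same 50,000 cells in 10 to 20 µL, allow two humidified hours for attachment before adding medium, and section at days 1 and 7. If cells still stay on top, stack thin, individually seeded layers.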